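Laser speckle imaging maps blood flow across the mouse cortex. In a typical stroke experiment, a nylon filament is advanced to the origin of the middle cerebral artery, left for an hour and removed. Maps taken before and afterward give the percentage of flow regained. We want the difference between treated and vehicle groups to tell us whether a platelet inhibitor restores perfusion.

Flow lost during occlusion reflects the plug plus any thrombus. Removal eliminates the plug, leaving only thrombosis for the inhibitor to treat. The possible gain is therefore roughly 100% minus vehicle recovery. Bare nylon acts mostly as a plug, so recovery can exceed 80%, leaving under 20 points.

It follows that the filament must also activate platelets. Heat-blunt it, dip it repeatedly in 1 mg/ml fibrillar collagen, and air-dry, depositing about 5 µg. Recovery near one-third would leave over 60 points. That estimate is preliminary, so first image untreated mice with both filament types.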